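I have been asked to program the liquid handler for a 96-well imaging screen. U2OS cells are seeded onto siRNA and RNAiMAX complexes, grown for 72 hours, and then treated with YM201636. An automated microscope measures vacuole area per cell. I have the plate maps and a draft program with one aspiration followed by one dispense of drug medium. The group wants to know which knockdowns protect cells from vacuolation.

That single aspiration will leave transfection reagent behind, and YM201636 can precipitate with such reagents. An underdosed well could then score as protected. I cannot assume that 72 hours of waiting fixes this.

I will program at least three gentle washes with warm, drug-free complete medium in every well, including controls, keeping the cells wet. The drug will follow in fresh medium from a clean reservoir. Vacuolated controls will not prove full delivery, since a partial dose also makes vacuoles. Three washes is only a working precaution, so I will inspect a pilot plate for crystals.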